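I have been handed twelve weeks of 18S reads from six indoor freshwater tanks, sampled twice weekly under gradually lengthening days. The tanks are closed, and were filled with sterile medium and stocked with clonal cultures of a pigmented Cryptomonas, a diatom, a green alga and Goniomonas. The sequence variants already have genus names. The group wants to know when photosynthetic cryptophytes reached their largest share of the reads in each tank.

The usual approach is to keep the photosynthetic genera and drop Goniomonas and the heterotrophic CRY1 lineage, which can mislead in lakes because cells without plastids apparently get assigned to those genera too. With lake water, I would build the curve from cells scored for chloroplasts.

These tanks, however, began with sterile medium and four known clones, so there is no unknown cryptophyte to hide under the Cryptomonas name. I will divide Cryptomonas reads by total 18S reads in each sample, plot each tank's relative abundance, and report the peak dates.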